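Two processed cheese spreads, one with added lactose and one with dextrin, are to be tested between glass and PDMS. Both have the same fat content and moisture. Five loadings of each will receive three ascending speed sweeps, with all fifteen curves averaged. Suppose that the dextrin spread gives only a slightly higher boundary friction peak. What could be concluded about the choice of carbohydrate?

Model answer: Unequal fat content would be the usual objection, but the recipes are matched.

The average, however, mixes readings of untouched material with readings of material already tested. If testing leaves a lasting change, that mean depends on both the starting properties and the resistance to damage.

Sliding appears to break these emulsions, probably leaving a fat film that reduces friction. The change varies with the recipe, and gaps between such spreads tend to narrow in later sweeps. Concluding that the carbohydrate hardly matters could therefore dismiss a substantial difference.

The data should be regrouped by sweep number. The five first sweeps, each from a fresh aliquot with no running-in, give the representative Stribeck curve and its standard deviation, and the carbohydrates are compared on those. Second and third sweeps are averaged separately. The fractional fall in peak friction from first to third then answers a different question, namely how well each emulsion withstands shear.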